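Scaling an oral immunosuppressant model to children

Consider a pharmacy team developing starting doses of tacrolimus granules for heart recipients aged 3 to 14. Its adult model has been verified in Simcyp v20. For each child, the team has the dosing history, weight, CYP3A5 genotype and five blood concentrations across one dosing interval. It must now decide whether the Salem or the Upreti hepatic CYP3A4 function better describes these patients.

A quick comparison of the two defaults could blame the liver for an error made in the intestine. Salem (profile 1) rises to adult levels and is supplied with a maturing gut curve. Upreti (profile 2) exceeds adult levels in early childhood, was derived from intravenous data, and is supplied without intestinal ontogeny.

Oral AUC is proportional to Fg, the fraction escaping gut metabolism, which is only about 0.2 for tacrolimus. Halving gut activity therefore nearly doubles exposure. Default Upreti can overpredict AUC roughly twofold even if its liver function is reasonable. The remedy is to treat intestinal ontogeny as a separate factor.

1. Select each hepatic profile and record the intestinal CYP3A4 settings that appear.
2. Run both hepatic profiles with an identical gut curve, entered explicitly.
3. Do this for the maturing, flat and Upreti gut curves, making six runs. Build the last curve by copying Upreti's hepatic parameters into the intestinal ontogeny. Leave CYP3A5 ontogeny unchanged throughout.
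4. Export hepatic and intestinal abundance, Fg and clearance by age. Confirm that more enzyme in either organ lowers AUC.
5. Compute FE = predicted/observed for AUC, Cmax and trough. With sampling this sparse, read predicted Cmax at the observed peak time. Bias is 10^mean(log10 FE). Absolute average fold error is 10^mean(|log10 FE|), which is acceptable up to 2 and good up to 1.25.
6. Regress FE on age, seeking low error and a slope close to zero. If the hepatic ranking changes with the gut curve, state that these oral data cannot identify hepatic maturation.

Upreti in both organs may bring AUC close to observed values, but it remains a candidate. Its support is narrow, does not cover genotypically high metabolisers, and is not consistent across laboratories. Test it against your own patients, especially their troughs, which it may underpredict by about a fifth. A better fit also does not establish the biology, since intestinal mRNA and protein measurements disagree about whether young children express more enzyme.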